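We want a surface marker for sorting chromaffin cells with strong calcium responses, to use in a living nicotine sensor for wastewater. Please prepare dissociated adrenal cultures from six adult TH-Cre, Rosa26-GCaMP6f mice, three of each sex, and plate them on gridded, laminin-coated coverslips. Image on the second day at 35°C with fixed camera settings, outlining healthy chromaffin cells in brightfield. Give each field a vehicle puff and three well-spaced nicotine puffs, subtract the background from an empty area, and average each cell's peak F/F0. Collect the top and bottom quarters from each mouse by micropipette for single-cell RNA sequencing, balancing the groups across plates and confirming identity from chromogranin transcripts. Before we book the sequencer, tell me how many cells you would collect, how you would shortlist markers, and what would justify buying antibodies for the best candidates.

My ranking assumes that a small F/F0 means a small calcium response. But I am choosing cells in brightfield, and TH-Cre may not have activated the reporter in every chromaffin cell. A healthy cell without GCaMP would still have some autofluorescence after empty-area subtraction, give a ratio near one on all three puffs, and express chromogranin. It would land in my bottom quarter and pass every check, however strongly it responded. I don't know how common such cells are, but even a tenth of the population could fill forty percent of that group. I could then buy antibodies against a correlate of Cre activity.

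What about a cell with only a little indicator? The ratio cancels expression only when GCaMP supplies nearly all the baseline, and GCaMP6f is dim at rest. If autofluorescence supplied nine tenths, a true elevenfold rise would read as twofold. Such a cell would visibly respond yet still rank low. I cannot tell whether expression varies that much here, so I need to look.

Before booking, I would plot peak F/F0 against background-subtracted baseline for each mouse. Small ratios concentrated in dim cells with normal kinetics would suggest weak expression. I would set dim cells aside and rank only within a brighter range where amplitude no longer rises with baseline.

From about 64 eligible cells per mouse, I would collect 16 at each extreme, 192 altogether, as a practical estimate. I would shortlist surface proteins enriched at least twofold in strong responders in five or more mice. I would buy live-cell antibodies for two or three only if their transcripts also track responses measured with an independent calcium dye.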